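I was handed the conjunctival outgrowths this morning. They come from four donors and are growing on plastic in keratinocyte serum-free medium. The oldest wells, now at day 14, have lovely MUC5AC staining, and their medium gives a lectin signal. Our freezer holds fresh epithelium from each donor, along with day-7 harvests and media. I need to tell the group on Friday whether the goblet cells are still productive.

Mucin can outlast its own synthesis, so cells may stain and secrete with no detectable transcript and hardly any intact protein. My lovely wells could simply be spending what they brought from the donor. I'll run MUC5AC RT-qPCR and blot for the smear at roughly 500 kDa and above on days 0, 7 and 14. The fresh epithelium must be my baseline, since much may be gone within a week. I'll also compare lysate and supernatant mucin between weeks, matching collection times and correcting for cell protein. If the transcript disappears while my controls amplify, Friday's answer is no.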